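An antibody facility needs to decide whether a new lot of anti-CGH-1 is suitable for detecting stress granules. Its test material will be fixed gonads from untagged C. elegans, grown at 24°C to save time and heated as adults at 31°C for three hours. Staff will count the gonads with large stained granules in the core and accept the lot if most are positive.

A gonad scores positive only when granules have formed and the antibody reveals them. Ignoring false positives, the observed fraction is p = f × d, where f is the fraction containing large core granules and d is the chance of detecting them. Thus d = p/f, and p measures antibody quality only when f is near one.

Rearing at 24°C pushes f below about 0.1, with or without a fluorescent tag. Even a perfect antibody would then fail. Oocytes would still show granules, making it tempting to blame poor penetration into the core. Rearing at 20°C brings f to around 0.9.

The facility should therefore keep its worms fed at 20°C from hatching and heat them 18–20 hours after mid-L4. Staff should dissect and fix immediately, then divide the gonads between the new lot and a trusted one, with unheated controls for each. Excluding perinuclear P granules, p(new)/p(trusted) estimates relative detection, because f cancels.

The rearing effect has had little independent testing. Staining a warm-grown batch with the trusted lot would check it locally.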